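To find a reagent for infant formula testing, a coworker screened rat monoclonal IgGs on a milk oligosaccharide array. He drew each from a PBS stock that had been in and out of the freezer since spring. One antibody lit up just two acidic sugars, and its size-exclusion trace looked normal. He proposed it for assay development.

The hit is unproven, because freezing IgG in plain buffer can create selective-looking binding that size-exclusion analysis misses. He should prepare fresh antibody, keep some unfrozen, and add 0.2 M trehalose or 1% bovine serum albumin to the rest before freezing single-use aliquots. Adding it to the old stock is no known cure. He should then identify artifact-prone spots by comparing fresh and repeatedly frozen, unstabilized protein-specific IgG on this array. If his two sugars are among them and the fresh preparation ignores them, he should drop the hit.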